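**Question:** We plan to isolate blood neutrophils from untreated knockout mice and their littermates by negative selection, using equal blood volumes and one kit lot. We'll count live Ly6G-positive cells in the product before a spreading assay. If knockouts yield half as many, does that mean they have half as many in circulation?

**Best answer:** Most people would ask about contaminating cells, but your Ly6G gate handles those. My concern is that you count only what a purification lets through. If passage depends on a trait that varies, the product misrepresents the source. Antibody-purified HIV envelope protein, for instance, looks more completely sugar-coated than the total secreted, possibly because molecules lacking sugars are captured poorly.

Your hidden trait is platelet attachment. It is common on mouse neutrophils and reduces their recovery, probably because the kit pulls out the complexes. More attachment in knockouts could masquerade as neutropenia.

So take abundance from an unprocessed aliquot, and measure CD41 on Ly6G-positive cells before and after selection. If complexes are plentiful, obtain your assay cells from separate donors depleted of platelets before bleeding. Sparse evidence suggests at least double the yield. With approval, try about 2 µg/g anti-GPIbα intravenously a day ahead in both genotypes, verify over 90% depletion, and check recovery and activation against isotype controls.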